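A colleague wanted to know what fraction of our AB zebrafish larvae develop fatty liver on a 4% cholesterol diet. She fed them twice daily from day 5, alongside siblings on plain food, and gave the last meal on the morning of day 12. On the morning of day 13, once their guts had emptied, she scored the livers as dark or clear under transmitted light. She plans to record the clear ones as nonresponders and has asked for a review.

Her count is probably too low. Liver opacity builds over two days without food, and one day is little better than none, leaving roughly a quarter of responders looking clear. She should repeat the experiment with a fast of about 48 hours: move both groups to clean, food-free water after the day 12 meal and score on day 14. Nearly all cholesterol-fed larvae should then have dark livers. Equally fasted controls must stay clear, since starvation itself can cause steatosis. The timing rests on limited evidence, so she should also image some individually housed larvae at 0, 24 and 48 hours.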